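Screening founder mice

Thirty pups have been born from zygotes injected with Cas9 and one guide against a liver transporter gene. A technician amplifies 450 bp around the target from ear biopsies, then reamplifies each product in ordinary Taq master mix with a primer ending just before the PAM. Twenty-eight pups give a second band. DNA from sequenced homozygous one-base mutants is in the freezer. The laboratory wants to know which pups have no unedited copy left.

Most people would keep only the two blank pups. However, at 1.5 mM MgCl₂, Taq can amplify small-indel alleles too, hiding biallelic mutants. Test both annealing temperature and magnesium on wild type and the stored mutants. Hotter annealing in master mix can suffice at 16–30 cycles, but laboratories disagree, so check your locus. Alongside the gradient, titrate 0.75–1.5 mM MgCl₂ in magnesium-free buffer, starting with 0.05 mM steps. A narrow window around 0.8–1.0 mM can suppress indels through 40–45 cycles while detecting about 1% wild type. Rescreen where wild type amplifies repeatedly and mutants stay blank.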